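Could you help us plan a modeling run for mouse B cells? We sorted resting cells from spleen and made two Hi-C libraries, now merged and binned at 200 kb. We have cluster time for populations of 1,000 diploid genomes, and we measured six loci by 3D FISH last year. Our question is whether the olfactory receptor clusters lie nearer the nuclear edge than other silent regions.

Build the run around retaining rare contacts between chromosomes, because their sheer number largely determines what ends up at the edge. A customary filter near 1%, including 0.008, would bias the very positions you want to compare.

First, make about 0.002 your endpoint for interchromosomal pairs, with a separate setting for pairs within chromosomes. The weakest retained contacts will occupy 1,000 × 0.002 = 2 models. Please resist pruning them for that reason.

Second, descend to that endpoint in stages. At each, allocate contacts to models, optimize the coordinates, and repeat until converged. Well-satisfied restraints at an earlier stage are no evidence that the remaining contacts are dispensable.

Third, launch independent runs. Their scatter is your yardstick: larger changes in radial profiles or compartment separation between late stages show continuing sensitivity to the filter.

Finally, save your six FISH loci for testing. The endpoint comes from idealized fibroblast modeling and is unproven in real B cells. If your libraries contain few interchromosomal reads, add lamin DamID and further FISH as restraints, still withholding those six.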